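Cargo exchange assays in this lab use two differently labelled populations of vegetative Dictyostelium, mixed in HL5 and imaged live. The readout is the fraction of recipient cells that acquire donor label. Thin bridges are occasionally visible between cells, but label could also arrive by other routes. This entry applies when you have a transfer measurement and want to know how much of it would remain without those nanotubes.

Use cytochalasin D for the tube-free condition. Although latrunculins disrupt F-actin, 10 µM latrunculin B makes Dictyostelium tubes roughly 25 times more common, possibly with microtubule support. Tubes also form in 5 µM latrunculin A.

1. Set up vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and both drugs, with equal DMSO. Untreated tubes are scarce, so the last two arms test detection and suppression.
2. Incubate for 20–60 minutes at 22 °C. Leave the drugs in, because the latrunculin effect reverses after washout.
3. Take live z-stacks at 0.2–0.5 µm spacing, since fixation breaks tubes. Cover at least ten fields per arm in three independent experiments, aiming for 1,000 cells per arm.
4. Score tubes and connected cells per 100 cells, counting bridges raised above the substrate. Check brightfield, because actin labels become patchy.
5. If tubes are plentiful with latrunculin alone and essentially absent from both cytochalasin arms, subtract cytochalasin transfer from vehicle transfer.
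6. Call the result cytochalasin-sensitive transfer, since engulfment and motility may also suffer. Evidence for this control is limited, so confirm the route by filming cargo crossing tubes.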